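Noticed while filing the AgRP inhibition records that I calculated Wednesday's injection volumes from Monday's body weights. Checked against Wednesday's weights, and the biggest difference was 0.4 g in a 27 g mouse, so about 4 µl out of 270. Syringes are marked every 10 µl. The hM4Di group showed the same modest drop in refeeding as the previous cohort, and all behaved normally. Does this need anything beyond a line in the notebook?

No, a line in the notebook covers it. Your worst case is a dosing difference of about 1.5%, which is less than half a syringe graduation, so you'd have drawn up practically the same volumes with Wednesday's weights. A mouse's weight also moves by more than 0.4 g over an ordinary day. The data stand as they are.

You could write: "Wednesday's injection volumes were calculated from Monday's body weights. Checked against Wednesday's weights, the largest discrepancy was 0.4 g in a 27 g mouse (about 4 µl of 270 µl, or 1.5%), below the 10 µl syringe graduation. No correction or exclusions made."

Date the note today, keep both sets of weights with it, and carry on with the filing.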